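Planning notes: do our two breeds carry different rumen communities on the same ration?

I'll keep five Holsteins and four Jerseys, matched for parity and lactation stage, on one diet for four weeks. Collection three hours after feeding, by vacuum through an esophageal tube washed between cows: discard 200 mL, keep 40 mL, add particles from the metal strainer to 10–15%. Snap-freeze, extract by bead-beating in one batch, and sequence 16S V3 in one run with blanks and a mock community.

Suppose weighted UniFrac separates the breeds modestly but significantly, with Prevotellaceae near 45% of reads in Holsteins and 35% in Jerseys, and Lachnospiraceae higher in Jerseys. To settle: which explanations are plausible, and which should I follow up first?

Could the tube itself create this gap? Tubing can pick up saliva, samples one site and favours fluid, which tends to be richer in Prevotellaceae and poorer in Lachnospiraceae than solids. However, discarding 200 mL removes most saliva, and every cow gets the same timing and particle share. Even if fluid and solids differed by 30 points in Prevotellaceae, varying solids from 10% to 15% would shift the result by only a few points at most, with no reason to track breed. Sampling is an unlikely source of a ten-point difference.

That leaves biology. Holsteins and Jerseys can differ in intake, meal pattern, sorting, chewing and passage rate, which alter rumen pH and available substrate even on one ration. Other inherited traits and early colonisation are plausible but harder to test. Because reads are proportions, higher Lachnospiraceae may partly mirror lower Prevotellaceae.

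I'll treat this as a real, modest breed-associated difference and follow up intake and feeding behaviour first, recording each cow's dry matter intake, refusal composition, meal timing and rumination.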